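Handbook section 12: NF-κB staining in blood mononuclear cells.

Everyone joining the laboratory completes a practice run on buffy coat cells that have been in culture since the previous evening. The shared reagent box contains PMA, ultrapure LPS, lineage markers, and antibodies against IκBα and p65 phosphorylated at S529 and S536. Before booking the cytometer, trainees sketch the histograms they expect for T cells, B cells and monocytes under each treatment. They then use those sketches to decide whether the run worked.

1. Draw the entire T cell peak moving after PMA, leftward for IκBα and rightward for both phospho-p65 sites. Do the same for B cells. Familiarity with PMA plus ionomycin leads people to draw many T cells left behind, but that pairing serves cytokine production. Protein kinase C activation is enough to engage IκB kinase.
2. Draw monocytes with little or no movement after PMA and a strong shift after LPS. Leave the lymphocytes at baseline in the LPS sketch.
3. Prepare three tubes per donor, containing vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS. Both stimuli are needed because neither tests all three lineages.
4. Hold the tubes in a 37°C water bath for 30 minutes. All three signaling markers, including S536, are informative at that point.
5. Add ten volumes of fixative and leave for 10 minutes at 37°C to stop signaling. Permeabilize in methanol-based buffer for 30 minutes on ice so that antibodies can reach their targets.
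6. Block, then stain with the signaling antibodies plus CD3, CD20 and HLA-DR, which tolerate this processing. Treat HLA-DR-positive cells without CD3 or CD20 as approximate monocytes. Test any CD19 or CD14 clone first, since its epitope may not survive.
7. Overlay each lineage on its own vehicle histogram, and look for falling IκBα together with rising phospho-p65. Record the shift sizes for later runs. Overlapping tails are compatible with every cell having responded.
8. Investigate any substantial T cell peak that stays put after PMA by checking the stock, bath temperature and fixation. Stationary monocytes need no investigation provided that they responded to LPS.

The evidence behind these sketches is limited to a few healthy donors and overnight cultures, so repeat the controls when using fresh cells. It does not exclude an added effect of ionomycin, or monocyte responses to PMA at other times or through other pathways.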